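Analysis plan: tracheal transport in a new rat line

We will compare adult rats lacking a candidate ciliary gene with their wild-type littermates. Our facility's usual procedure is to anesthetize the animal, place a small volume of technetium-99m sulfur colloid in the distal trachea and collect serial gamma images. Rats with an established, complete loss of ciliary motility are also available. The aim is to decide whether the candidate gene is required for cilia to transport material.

Counts leave the deposition site through any process that moves liquid along the airway. In anesthetized mice, breathing can sustain roughly four-fifths of normal clearance with no ciliary beating. Laboratories have not all found the same thing, and rats may behave differently, so we will test for this before interpreting live scans.

**Pilot.** We will image wild-type rats and the established immotile line, both breathing and immediately after euthanasia, and apply these rules:

- If immotile rats barely clear alive, the main experiment will use live imaging.
- If they clear after death, we will investigate droplet spread and residual beating.
- If wild-type clearance slows sharply after death, we will correct cooling, delay or cannula injury, and drop postmortem imaging if the slowing remains.
- Otherwise, or if the pilot cannot be run, we will image after euthanasia.

**Postmortem acquisition.**

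1. Give a ketamine/xylazine overdose just before tracer delivery, and confirm death.
2. Hold the body at 37°C and insert subcutaneous alignment markers.
3. Slowly deposit tracer at a fixed site near the tracheal bifurcation. Start from the mouse dose of 150 nL, about 10 µCi, through PE-10 tubing, and settle the rat dose during the pilot.
4. Begin imaging within about 30 seconds and continue for 15 minutes.

**Endpoint.** With the stomach excluded, percent cleared will be calculated for each frame as 100 × (1 − remaining counts/initial counts). Each rat will contribute one slope, fitted over the first five minutes. We will not deduct the live immotile rate as background, since that would underestimate ciliary transport wherever breathing adds little to working cilia.

**Interpretation.** Knockouts will be compared with matched littermates imaged in the same state. A nearly flat knockout curve alongside brisk control clearance will be taken to show that ciliary transport requires the gene.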